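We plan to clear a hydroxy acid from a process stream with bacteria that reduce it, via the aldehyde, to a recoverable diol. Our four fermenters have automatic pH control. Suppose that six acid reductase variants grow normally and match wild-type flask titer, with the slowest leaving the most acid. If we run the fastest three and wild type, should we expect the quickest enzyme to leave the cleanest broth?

Most people would worry about acidifying the culture, but your pH control covers that. I would question maximising a single step, since beyond some point added force tends to interfere with what follows. In yeast, two strong DNA nicks can expand a gene array less than an unequal pair, possibly by frustrating repair.

Your quickest reductase may outpace aldehyde removal at fermenter flux. The surplus would probably injure cells or revert to acid, leaving dirtier broth than you predict.

A far less efficient variant can leave extra acid in flasks yet clear it in a batch fermenter, although the evidence is sparse. Use kcat and Km to choose a spread: your best flask producer, your slowest variant and one bridging the largest activity gap, plus wild type. Follow acid, diol and biomass, and retest the winner under feeding, where acid can build up again.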